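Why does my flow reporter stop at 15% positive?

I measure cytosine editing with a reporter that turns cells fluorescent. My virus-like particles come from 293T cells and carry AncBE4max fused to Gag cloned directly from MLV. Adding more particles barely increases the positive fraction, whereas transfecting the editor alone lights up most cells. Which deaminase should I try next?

People usually read a plateau as the enzyme's ceiling and switch deaminases, but underfilled particles could also plateau by saturating uptake. Gag and editor form one polypeptide, so viral Gag codons can restrict packaging despite your good transfection result.

Rebuild just the fusion's Gag with synonymous, human-optimized codons, leaving the helper alone. Prepare both constructs side by side, compare Cas9-to-p30 ratios by ELISA, and repeat your flow titration at equal p30. More cargo with more fluorescent cells indicates a supply limit. The supporting evidence is narrow, so confirm at several genomic sites.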